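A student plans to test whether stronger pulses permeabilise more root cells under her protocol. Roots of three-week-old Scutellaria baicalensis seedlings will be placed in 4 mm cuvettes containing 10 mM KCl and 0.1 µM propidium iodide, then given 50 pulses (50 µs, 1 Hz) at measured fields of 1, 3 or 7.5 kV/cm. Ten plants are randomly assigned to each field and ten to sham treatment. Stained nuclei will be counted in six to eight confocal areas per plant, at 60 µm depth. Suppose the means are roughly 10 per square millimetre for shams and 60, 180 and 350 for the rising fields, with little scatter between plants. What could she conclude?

The obvious reading is that stronger pulses permeabilise more cells. Propidium iodide is largely excluded by intact membranes, so a stained nucleus marks a cell whose membrane has let it through. The shams show a low background from handling, and the pulsed roots have about 6, 18 and 35 times that count. With random assignment and little scatter, this is a convincing trend. She should average the confocal areas within each plant and analyse ten values per group.

Could the medium be responsible? Its composition and conductivity affect the current, membrane charging and dye entry, so another solution might give different counts. To create a false trend, however, it would have to differ between groups or prevent the intended fields from being delivered. Here every root, including the shams, sits in the same 10 mM KCl with the same dye concentration. The fields are also measured, so any voltage drop caused by the conducting solution is already accounted for.

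Conductivity does determine how much the pulses warm the sample. Ignoring all cooling, rough estimates are 1 °C, 8 °C and 45 to 50 °C for the three fields, although the metal electrodes will remove much of that heat over the 50 seconds. Warming may therefore contribute to the highest count, as part of what that treatment does. It cannot explain the trend, which is already clear at 1 and 3 kV/cm, where the actual rise would be a few degrees at most.

The straightforward reading holds. Under her protocol, increasing the field from 1 to 7.5 kV/cm increases the number of permeabilised root cells at 60 µm depth, from about 50 to about 340 per square millimetre above the sham background.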